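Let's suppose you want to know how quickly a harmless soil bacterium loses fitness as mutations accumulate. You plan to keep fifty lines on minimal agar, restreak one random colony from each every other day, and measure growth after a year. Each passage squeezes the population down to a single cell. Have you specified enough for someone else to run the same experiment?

You haven't yet told them where that cell comes from. A colony has gradients of food and oxygen, and a loop collects whichever neighborhood it touches. In E. coli on rich LB agar, months of picking centers give you lines that grow more slowly, and survive heat and ethanol better, than months of picking edges. Those lines go through single-cell bottlenecks too. Freeze them and regrow them, and the difference is still there.

So a small habit of the hand can shape the trait you are measuring. Whether your soil organism does the same on minimal agar is an open question, and you should control position without predicting the direction of any effect.

Fortunately, that is cheap. Once you mix a whole colony, each neighborhood contributes according to how many cells it holds, whoever is holding the loop.

Here, then, is what you write down. Found the fifty lines from one colony and freeze the ancestor. Draw a cross on each plate before spreading. At 48 hours, collect all of the colony nearest the cross, mix it thoroughly in buffer, and plate a dilution for the next round.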